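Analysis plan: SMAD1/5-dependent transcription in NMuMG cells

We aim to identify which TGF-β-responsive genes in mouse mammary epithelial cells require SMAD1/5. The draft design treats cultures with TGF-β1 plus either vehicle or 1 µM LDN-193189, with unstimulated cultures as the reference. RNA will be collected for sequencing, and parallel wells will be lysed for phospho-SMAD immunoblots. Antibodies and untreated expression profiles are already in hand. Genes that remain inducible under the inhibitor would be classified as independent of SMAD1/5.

The phospho-SMAD1/5 in these lysates arises through two receptors: TGFBR1 activates ACVR1, which phosphorylates SMAD1/5. Although 1 µM LDN-193189 blocks a BMP4 response, it only partly reduces this signal, possibly because inhibited ACVR1 still presents SMAD1/5 to TGFBR1. The draft design could therefore misclassify dependent genes as independent. We will remove the remainder by adding a low dose of the TGFBR1 inhibitor SB-431542, to which SMAD1/5 phosphorylation is more sensitive than SMAD2 phosphorylation is.

1. We will run a time course and lyse at the phospho-SMAD1/5 peak, expected near one hour. The signal is often transient, so late sampling could mimic inhibition.
2. We will combine 1 µM LDN-193189 with 0.125–0.25 µM SB-431542.
3. Alongside unstimulated cells, we will test TGF-β with vehicle, each drug alone, the combination, and 10 µM SB-431542, which blocks both arms. BMP4 with and without LDN-193189 will verify drug activity.
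4. We will blot for phospho-SMAD1/5 and phospho-SMAD2, normalize the intensities, and calculate each remaining response as (inhibited − unstimulated) / (TGF-β alone − unstimulated). Evidence on the size of the residual is only qualitative, so we will rely on our own measurement.
5. We will titrate SB-431542 and adopt the lowest dose at which the combination returns phospho-SMAD1/5 to baseline while phospho-SMAD2 stays near its uninhibited level. Sequencing will wait until this criterion is met.
6. We will check that Id1 and Id3 induction falls sharply and that induction of the SMAD3 target Junb persists. If Junb induction falls, we will reduce the SB-431542.
7. We will classify genes using the combination and, where feasible, confirm key assignments by deleting both Smad1 and Smad5. Incomplete knockdown could give false negatives.

A band that persists under LDN-193189 alone will not be taken as evidence that the drug failed or that ACVR1 is dispensable.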